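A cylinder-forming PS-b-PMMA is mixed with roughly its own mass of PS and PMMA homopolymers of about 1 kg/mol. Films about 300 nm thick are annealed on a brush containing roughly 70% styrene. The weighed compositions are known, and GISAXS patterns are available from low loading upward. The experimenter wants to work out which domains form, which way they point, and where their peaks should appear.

Begin with mass balance. With homopolymer fraction h, and PS fractions f in the copolymer and s in the additive, total PS is (1 − h)f + hs. Cylinders give way to lamellae below roughly 0.46–0.60, depending on the additive ratio.

Next consider the substrate. Neat-copolymer rules predict vertical cylinders and horizontal lamellae here, but they ignore the additive. Chain ends favor a hard wall, and short chains carry many ends per gram, so excluding them should be costly.

Horizontal cylinders exclude the minority PMMA homopolymer, but compensate by covering the PS-rich brush with PS. Horizontal lamellae would exclude far more PMMA homopolymer, whereas vertical lamellae admit both. Therefore expect horizontal cylinders and mostly vertical lamellae, even through 300 nm.

The scattering follows from geometry. A horizontal hexagonal lattice has primary reflections 60° from the surface normal, giving an in-plane position q* sin 60° = (√3/2)q*. Track q* from low loading to recognize this. Vertical lamellae repeat laterally, giving integer multiples of q* without a ring.

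Substrate enrichment remains an inference, so confirm orientation in cross section.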